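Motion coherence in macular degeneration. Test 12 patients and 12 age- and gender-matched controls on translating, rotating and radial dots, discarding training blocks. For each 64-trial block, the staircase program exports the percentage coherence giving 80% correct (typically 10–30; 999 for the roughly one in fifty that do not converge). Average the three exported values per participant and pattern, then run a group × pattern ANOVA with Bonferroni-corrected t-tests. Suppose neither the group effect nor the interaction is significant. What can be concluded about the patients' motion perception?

The interpretation depends on what enters the averages. The value 999 is a failure code, yet the plan averages it as though it were a coherence threshold. With 24 participants, three patterns and three blocks, there are 216 exported values. At one failure in fifty, about four will be 999, and the chance of at least one is roughly 99%.

A single failure turns a true mean of 20 into (20 + 20 + 999)/3, or about 346% coherence, which is impossible. It raises that group's mean for the pattern by about 27 points and its standard deviation to roughly 94, when real thresholds span only about 10 to 30. Even a doubling from 15 to 30 would be swamped by this error variance, and the direction of the group difference would depend largely on where the failures fell. Bonferroni-corrected t-tests would inherit the same contamination.

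Nothing can therefore be concluded about the patients' motion perception from this analysis, because a nonsignificant result is expected with or without a substantial deficit. The 999 entries should be recoded as missing, and those blocks rerun or the remaining valid blocks averaged, before repeating the ANOVA. Failures should also be counted by group and their staircases inspected, since non-convergence can reflect very poor performance. If the corrected comparison remains nonsignificant, it supports preserved motion perception only to the extent that its confidence interval excludes a meaningful deficit.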